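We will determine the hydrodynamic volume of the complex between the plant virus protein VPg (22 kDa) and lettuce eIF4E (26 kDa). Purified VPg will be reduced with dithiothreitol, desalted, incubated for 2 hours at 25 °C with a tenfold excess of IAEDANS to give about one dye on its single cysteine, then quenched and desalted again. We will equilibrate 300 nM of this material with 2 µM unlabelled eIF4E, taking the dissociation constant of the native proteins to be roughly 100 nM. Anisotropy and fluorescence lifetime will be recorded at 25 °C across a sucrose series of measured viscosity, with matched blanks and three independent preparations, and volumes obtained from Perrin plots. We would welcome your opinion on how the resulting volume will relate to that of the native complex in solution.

My first question is whether the labelled VPg will actually be bound. With a 100 nM dissociation constant, these concentrations give about 95% occupancy, and the excess eIF4E is invisible. The dye could weaken binding, but a threefold loss still leaves about 85% bound, and it takes a tenfold loss to reach about 65%. One small dye on a flexible protein is unlikely to do that unless the cysteine lies in the interface, which nothing here suggests. Its mass adds under 1%.

I also wonder about flexibility, since VPg is partly disordered. Fast dye wobble mainly shifts the Perrin intercept, whereas slower segmental motion lowers the apparent volume. Sucrose could also tighten loose regions. With VPg anchored to folded eIF4E, I expect moderate biases, although substantial effects could show as curvature. The AEDANS lifetime, roughly 10 to 15 ns, suits a complex tumbling in roughly 20 ns.

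I therefore expect a reasonable estimate of the native complex's rotational hydrodynamic volume, probably somewhat low because of segmental motion and about 5% free VPg. For scale, a compact hydrated 48 kDa particle occupies roughly 85 nm³, and an extended one appears larger. Unchanged anisotropy on doubling eIF4E would confirm near-saturation.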